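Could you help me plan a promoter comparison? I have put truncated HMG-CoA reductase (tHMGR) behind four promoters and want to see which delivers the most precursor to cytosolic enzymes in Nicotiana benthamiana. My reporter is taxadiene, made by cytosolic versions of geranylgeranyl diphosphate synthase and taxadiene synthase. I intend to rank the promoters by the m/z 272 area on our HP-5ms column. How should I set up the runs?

Your peak can be fed from two sources. The reporter makes taxadiene, while HMGR, especially the truncated form, makes the leaf accumulate an unidentified compound of its own. That compound emerges about 0.1 minute earlier and also yields m/z 272, 257, 122 and 107. A stronger promoter could therefore enlarge the peak without adding any taxadiene. A cytosolic synthase may truly benefit, but you have to demonstrate that.

1. For every promoter, infiltrate matched sets with and without taxadiene synthase. Include empty vector and the reporter without tHMGR.
2. Record m/z 30–300 in full-scan mode.
3. Plot 218, 203, 175 and 147, the leaf compound's distinguishing ions, over 272 and 122. Compare spectra across the peak with a taxadiene reference and the synthase-free extracts.
4. Blend reporter-only and tHMGR-only extracts, and adjust the temperature program or column until you see two resolved peaks.
5. Rank promoters by the peak that has taxadiene's complete spectrum and requires the synthase.

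Do not simply subtract the synthase-free areas, since the synthase might change how much of the other compound forms. If separation fails, leave the ranking undetermined.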